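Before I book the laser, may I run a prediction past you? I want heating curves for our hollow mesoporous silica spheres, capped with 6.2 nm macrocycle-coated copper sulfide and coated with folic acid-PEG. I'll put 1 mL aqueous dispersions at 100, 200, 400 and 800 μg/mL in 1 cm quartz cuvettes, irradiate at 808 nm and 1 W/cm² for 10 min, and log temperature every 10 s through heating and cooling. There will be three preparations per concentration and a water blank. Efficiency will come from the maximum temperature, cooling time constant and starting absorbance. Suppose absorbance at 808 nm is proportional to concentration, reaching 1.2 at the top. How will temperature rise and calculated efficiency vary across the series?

The absorbance of 1.2 is what catches my eye, because that sample already intercepts nearly the whole beam. Heating follows the fraction of light captured, 1 − 10^(−A). Your absorbances will be 0.15, 0.30, 0.60 and 1.2, giving fractions of about 0.29, 0.50, 0.75 and 0.94. With the same volume, cuvette and beam, the temperature rises above the water blank should therefore be roughly in the ratio 1 : 1.7 : 2.6 : 3.2.

Using the starting absorbance assumes that it holds for ten minutes, so could the particles bleach? That would matter for an organic dye such as indocyanine green. Copper sulfide, though, absorbs here through free carriers in an inorganic solid and is generally stable under this kind of illumination. At a continuous 1 W/cm², such small crystals shed heat so quickly that they stay essentially at the water temperature, far below anything that would melt or reshape them. I'd be comfortable using the starting value.

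For efficiency, you get the heat-loss coefficient by dividing heat capacity by the cooling time constant. Multiply that by the steady-state temperature rise, subtract the blank's heat input, and divide by the incident power times 1 − 10^(−A). The time constant depends on the water, cuvette and surroundings, so it should barely change across the series. If the curves are still climbing at ten minutes, use the fitted plateau, which scales all the rises by about the same factor. Heat output and captured light increase together, so concentration cancels.

I'd expect the temperature rise to increase with diminishing returns, about threefold for eight times the material, with the last doubling adding only about 25%. Calculated efficiency should stay approximately constant.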